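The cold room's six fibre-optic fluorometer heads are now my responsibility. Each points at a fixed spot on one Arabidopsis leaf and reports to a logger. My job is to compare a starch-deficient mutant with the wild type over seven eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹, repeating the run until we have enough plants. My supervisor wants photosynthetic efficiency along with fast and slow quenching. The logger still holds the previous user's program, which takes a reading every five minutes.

These readings arise when the head records steady fluorescence, F′, and then fires a saturating pulse to reach the maximum, Fm′. The old program would therefore flash the same spot 96 times a day. That adds few photons, yet pulsing chilled plants more often than hourly can inhibit them substantially. Possibly each flash floods the electron carriers while carbon fixation and repair are sluggish. I would mistake the result for cold injury, especially as the fibre sees only the tissue it flashes. So the interval becomes 60 minutes, and my procedure is this.

1. I will raise the light in stages, give the plants a day to acclimate, and log one warm day before cooling.
2. Before each dawn, I will record Fo and Fm once and calculate Fv/Fm = (Fm − Fo)/Fm.
3. Hourly in the light, I will obtain ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching retained overnight.
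4. After each reading, I will switch off the lamps for two minutes and pulse again for Fm″. Most fast quenching relaxes by then, and longer darkness reportedly provokes stress responses.
5. I will calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. The latter mixes photoinhibition with zeaxanthin-related quenching and chloroplast movement.

The hourly limit rests on thin evidence, and the true threshold is unknown. I will therefore keep companion plants of both genotypes under the same lamps, measured only before dawn, and compare Fv/Fm daily and ΦPSII once at the end. If the logged spots lag, I will space the readings further apart. Going faster would require a full seven-day pilot showing no penalty with these heads and settings.

Finally, every run will include the wild type. I will estimate run and genotype variance for each trait and distrust comparisons where run dominates.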